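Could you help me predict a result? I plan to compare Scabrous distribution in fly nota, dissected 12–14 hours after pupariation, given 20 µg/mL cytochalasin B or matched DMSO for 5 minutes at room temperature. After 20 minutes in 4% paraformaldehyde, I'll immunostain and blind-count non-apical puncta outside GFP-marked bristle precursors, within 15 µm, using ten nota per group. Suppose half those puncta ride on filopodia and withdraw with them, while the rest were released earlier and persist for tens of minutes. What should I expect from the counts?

I start with 100 puncta in a control: 50 on filopodia and 50 already released. Complete withdrawal would leave about 50, so the question is what five minutes allows.

The dose is about 42 µM, well above what caps actin barbed ends, and the drug should enter an exposed epithelium within roughly a minute. At a rough retraction speed of 1–3 µm per minute, the remaining time allows 4–12 µm of withdrawal. That clears short and medium filopodia, but the longest may leave puncta within my 15 µm zone. If 60–100% of the carried puncta return, I lose 30–50. Fixation should stop movement early in its 20 minutes, adding little extra time.

Could the drug also trap Scabrous by blocking secretion? If released puncta last roughly 30 minutes, even a complete, immediate block removes only about 15% of that pool in five minutes, or eight puncta. To rival withdrawal, they would have to turn over within a few minutes, contrary to the stated persistence.

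I also wonder about paraformaldehyde damaging fine filopodia, which would shrink the difference by removing carried puncta from controls. However, crosslinked cargo can stay in place even when a process fragments, and GFP-positive processes in the controls will show how well they survived.

I therefore expect clearly fewer puncta with cytochalasin B, roughly 50–70% of the DMSO count, approaching half if withdrawal is complete. The remainder will mostly be previously released Scabrous, so its persistence would not mean the drug had failed.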